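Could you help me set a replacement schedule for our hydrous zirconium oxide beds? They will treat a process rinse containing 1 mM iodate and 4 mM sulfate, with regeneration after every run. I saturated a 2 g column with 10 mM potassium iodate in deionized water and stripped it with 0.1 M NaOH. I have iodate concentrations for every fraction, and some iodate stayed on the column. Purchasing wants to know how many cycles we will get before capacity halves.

Measure the residue with your process rinse before forecasting anything. Concentrated pure iodate leaves roughly a sixth of the load resistant to NaOH, but that residue largely vanishes with more dilute, sulfate-bearing feed. Sulfate may compete for the irreversible sites, although this is unproven. Deducting your residue every cycle, as either a fraction or an amount per gram, would probably condemn good beds.

1. Feed the rinse, at its usual pH, to fresh oxide until effluent iodate settles at the inlet level.
2. Calculate uptake as q = Σ(C₀ − C)ΔV/m, from inlet and effluent concentrations, fraction volumes and sorbent mass. Keep negative terms, since sulfate can displace iodate.
3. Rinse briefly and strip with 0.1 M NaOH until release is negligible. Divide iodate released by iodate bound, and check any shortfall by analyzing the solid.
4. Rinse, then restore uptake with 0.1 M HCl until outlet and inlet pH match.
5. Repeat several times, reporting the first cycle separately because its recovery can be lower.

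Expect much lower capacity but nearly complete stripping. Base replacement on the capacity trend in later cycles. If it is flat, report only that the beds last at least as long as you tested.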